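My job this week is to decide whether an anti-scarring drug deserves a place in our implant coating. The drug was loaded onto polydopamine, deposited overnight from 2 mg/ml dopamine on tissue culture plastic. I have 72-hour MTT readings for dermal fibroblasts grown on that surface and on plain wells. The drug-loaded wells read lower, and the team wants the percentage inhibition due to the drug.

These readings reflect how many cells attached and how fast they then divided. Contact with polydopamine alone can lift the signal above plain plastic early, then leave it lower over 24–72 hours, with fewer, equally active cells. I could be crediting the drug with its carrier's effect, even though free polydopamine is harmless. I need polydopamine-only wells, and will calculate inhibition as 100 × (1 − drug-loaded/polydopamine-only), using blank-corrected, time-matched signals. Published findings are mixed, so I will check all three surfaces at 6, 24, 48 and 72 hours, alongside DNA counts.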